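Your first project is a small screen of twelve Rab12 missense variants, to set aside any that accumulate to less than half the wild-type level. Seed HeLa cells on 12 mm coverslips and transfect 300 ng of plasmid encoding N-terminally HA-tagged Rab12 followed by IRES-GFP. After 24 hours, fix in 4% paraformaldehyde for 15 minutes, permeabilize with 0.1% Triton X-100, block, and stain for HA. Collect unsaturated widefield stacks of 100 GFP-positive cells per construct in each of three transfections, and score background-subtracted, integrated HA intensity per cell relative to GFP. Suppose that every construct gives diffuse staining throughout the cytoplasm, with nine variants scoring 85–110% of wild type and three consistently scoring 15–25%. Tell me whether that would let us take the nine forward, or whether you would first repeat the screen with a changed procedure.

The diffuse staining deserves a pause, because we would expect wild-type Rab12 to show some perinuclear and vesicular enrichment. What matters is whether its cause could make a poorly accumulating variant look normal.

Let's take the detergent first. Too little leaves epitopes inaccessible, while too much strips membranes and protein. We used a mild, ordinary Triton concentration after crosslinking, with a tag facing the cytosol. That might blur fine membrane detail, but to rescue a failing variant it would have to remove substantially more wild type than variant, and the shared pattern gives us no sign of such a difference. Saponin might improve the pictures, but is unlikely to change the calls. Widefield haze also hides puncta, yet largely preserves the intensity integrated over a cell.

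Now consider expression. With very little plasmid we lose the signal in background, while with a lot we can exceed prenylation and membrane delivery, which could explain the diffuse pool. We still count that protein, however. The more serious risk is overwhelming degradation so that unstable variants pile up. Three variants consistently at 15 to 25% argue against that, since large losses remain visible at this dose. The images are unsaturated, and GFP from the same transcript corrects for differences in delivery.

Could the diffuse signal simply be nonspecific antibody? Then it would not fall by three quarters or more with particular substitutions. Even if we treat a full 25% of the wild-type signal as residual background, a score of 85% becomes 60 divided by 75, or 80%, still well above our cutoff.

We can therefore take the nine forward and set the three aside without repeating the screen. I am confident in that sorting, given three transfections and no variant near the threshold. It establishes that the nine accumulate adequately in this expression system, while their targeting and function remain questions for the next stage.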